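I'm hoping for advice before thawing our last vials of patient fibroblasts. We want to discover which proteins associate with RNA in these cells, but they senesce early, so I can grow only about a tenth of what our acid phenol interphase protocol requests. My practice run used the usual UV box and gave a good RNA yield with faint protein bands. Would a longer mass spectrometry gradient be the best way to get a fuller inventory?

You will probably gain more at the crosslinking step, because no gradient can detect protein lost during extraction. Good RNA yield can conceal poor protein capture by UV. Give the fibroblasts 10 minutes in 0.1% formaldehyde instead, then 5 minutes in 125 mM glycine, and continue your protocol. Recovery should rise substantially. That expectation rests on limited HEK293T blots, so try spare fibroblasts first, looking for hnRNP C that disappears when RNase is omitted and for no actin or histone H3. Indirect partners may come along, so save UV for proving direct contact.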